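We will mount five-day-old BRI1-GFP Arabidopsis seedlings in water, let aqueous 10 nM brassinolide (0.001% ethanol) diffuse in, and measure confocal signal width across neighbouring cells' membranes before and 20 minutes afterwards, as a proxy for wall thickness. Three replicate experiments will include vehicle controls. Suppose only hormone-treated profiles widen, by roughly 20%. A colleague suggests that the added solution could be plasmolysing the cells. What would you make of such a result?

The natural reading is that brassinolide rapidly expands the wall. BRI1-GFP marks the plasma membranes on either side of a shared wall, and because these usually blur into one confocal profile, moving them apart broadens the signal.

Plasmolysis would also move them apart, so your colleague's suggestion would matter if the added solution could draw enough water out of the cells to abolish turgor. That takes an external concentration comparable to the cell sap, roughly a few hundred milliosmolar. Ethanol at 0.001% is about 0.2 mM, around a thousand times too little, and it crosses membranes so readily that it exerts almost no sustained osmotic pull. The hormone, at 10 nM, contributes effectively nothing. The seedlings are therefore still sitting in what is osmotically water, with their membranes pressed firmly against the walls. The vehicle controls also receive the same ethanol and handling for the same 20 minutes, so any shrinkage caused by adding the solution would have widened their profiles too.

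Plasmolysis is not a credible explanation, and the straightforward reading holds. Widening confined to the treated seedlings across three experiments supports a brassinolide-induced increase in membrane separation, consistent with the wall swelling within 20 minutes. Report it as a roughly 20% increase in signal width, your proxy for wall thickness, since that width includes the microscope's blur.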